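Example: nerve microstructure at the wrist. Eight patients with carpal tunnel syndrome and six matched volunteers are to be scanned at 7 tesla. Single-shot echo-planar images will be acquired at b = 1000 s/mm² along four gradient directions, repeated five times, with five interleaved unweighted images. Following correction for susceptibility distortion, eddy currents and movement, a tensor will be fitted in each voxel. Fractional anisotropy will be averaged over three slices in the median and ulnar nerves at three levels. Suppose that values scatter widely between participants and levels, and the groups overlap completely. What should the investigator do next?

The investigator should change the acquisition to include at least six suitably spread gradient directions, preferably about twenty, and rescan. The present fractional anisotropy values are invalid, so their overlap says nothing about whether the groups differ.

A diffusion tensor is a symmetric three-by-three matrix with six independent elements. Once the unweighted signal is known, each gradient direction supplies one equation for those elements. Four directions give four equations for six unknowns, so infinitely many tensors, with different anisotropies, fit the data equally well. Five repeats improve the precision of the same four measurements without adding the missing two. Some software will refuse the fit, while other software will return an arbitrary solution that can still produce a convincing map.

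Would a modest set, such as twelve directions, also be too coarse? It would leave some dependence of precision on orientation, but it would determine the tensor and serve adequately for a coherent bundle such as a nerve. With four, the error depends strongly on how the nerve lies relative to the gradients. That angle changes with wrist position and along the nerve, which could readily produce the scatter seen. Distortion correction, slice averaging and more participants cannot restore the missing information.

It is worth checking the scanner's gradient table first, in case more directions were acquired than the protocol states. If there really were four, the data can still give diffusivity along each of them, and an approximate mean diffusivity if they were arranged tetrahedrally.

The remedy need not lengthen the scan. The twenty weighted images can be acquired along twenty evenly distributed directions, keeping the five unweighted images. After confirming repeatable values in a volunteer or two, the investigator should scan both groups with that protocol and compare them again.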